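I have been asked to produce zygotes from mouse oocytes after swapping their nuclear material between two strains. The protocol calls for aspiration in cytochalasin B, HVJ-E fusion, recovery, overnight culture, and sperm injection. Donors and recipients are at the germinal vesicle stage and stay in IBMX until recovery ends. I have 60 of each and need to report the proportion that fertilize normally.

Oocytes arrested at metaphase II can be activated by aspiration and fusion. That is why resting them after spindle transfer can let anaphase begin before sperm arrives, and why injecting first and exchanging immediately can help. Labs disagree about that benefit, so anyone using that stage should compare both orders locally.

Mine, however, are at the germinal vesicle stage, held in prophase throughout the swap. They have no metaphase II arrest to lose. That arrest will be established many hours after fusion, and injecting first would only put sperm into immature cytoplasm.

I will follow the protocol as written. I will exchange the nuclei, confirm fusion, allow recovery, wash out the drugs, and mature the oocytes overnight. Tomorrow I will inject those with a first polar body, alongside unmanipulated oocytes matured under the same conditions.

I will report zygotes with two pronuclei and a second polar body as a fraction of all reconstructions. I will also give the maturation rate, so that failure to mature can be told apart from failure to fertilize.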